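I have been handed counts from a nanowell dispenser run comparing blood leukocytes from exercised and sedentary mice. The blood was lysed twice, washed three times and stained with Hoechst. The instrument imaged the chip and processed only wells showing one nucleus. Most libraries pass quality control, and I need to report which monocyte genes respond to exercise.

Seeing one nucleus cannot exclude an accompanying red cell. I should expect globin in a large minority of wells, perhaps two-fifths, sometimes consuming many reads. That estimate is thinly supported, so I will measure it here.

For each well, I will average log(CPM + 1), where CPM means normalised counts per million, across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. I will cut the histogram at its valleys and use those tiers as a covariate, keeping the score continuous if there are no valleys. Clear monocytes with adequate non-globin depth stay in.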